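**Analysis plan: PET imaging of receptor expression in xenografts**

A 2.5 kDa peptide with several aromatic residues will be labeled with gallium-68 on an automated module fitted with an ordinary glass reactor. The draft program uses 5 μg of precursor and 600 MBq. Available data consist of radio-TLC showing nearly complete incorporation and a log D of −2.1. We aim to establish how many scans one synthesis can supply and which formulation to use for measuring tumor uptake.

**Primary measure.** Supply will be calculated as starting activity × recovery × radiochemical purity × decay factor. TLC cannot detect product left in the reactor, and aromatic residues can bind a hydrophilic tracer to glass. Until it is measured, recovery from the untreated reactor will be assumed to be below one fifth.

**Formulation.** We will run 5, 15 and 30 μg in silanized reactors, with an untreated reactor as a control, keeping the programmed volume and heating. Delivered liquid, drained reactor and transfer lines will be assayed separately. Recovery will equal decay-corrected delivered activity divided by starting activity.

**Uptake.** Molar activity in GBq/μmol will equal MBq divided by nmol, so 15 μg (6 nmol) with 600 MBq gives 100. Biodistribution will cover high, intermediate and low values, with injected peptide mass recorded per animal. We will not strip out unlabeled peptide by default, because modest carrier can raise tumor uptake, although excess competes with the tracer.

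**Decision.** We will select a mass giving reproducible recovery and good uptake, then confirm it at full scale. Evidence for the expected loss and the optimum is limited, so our measurements will replace both assumptions.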